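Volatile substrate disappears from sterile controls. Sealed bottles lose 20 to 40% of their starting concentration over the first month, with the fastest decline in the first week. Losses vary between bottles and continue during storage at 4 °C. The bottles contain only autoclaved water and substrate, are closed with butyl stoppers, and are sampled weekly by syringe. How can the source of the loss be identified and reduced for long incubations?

The likeliest cause is absorption into the butyl stoppers. Rubber takes up hydrophobic volatiles quickly at first and then more slowly, even in the cold. Leakage through punctures or poor crimps comes next and could explain some of the variation between bottles.

To separate them, run triplicates for two to four weeks with butyl stoppers pierced weekly, butyl stoppers left unpierced until the end, and unpierced PTFE-faced stoppers. Loss with unpierced butyl but not PTFE indicates absorption, while extra loss in pierced bottles indicates sampling or leakage. Adding a little methane as a tracer helps, because it leaks readily but sorbs very little. For a quicker check, warm a used stopper in a clean sealed vial and look for substrate in the headspace.

Take time zero after several hours of equilibration, always measure at the same temperature, and calculate total mass using Henry's law, correcting for samples removed. Otherwise partitioning into the headspace can look like early loss.

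For long incubations, use PTFE-faced butyl stoppers, fine needles and less frequent sampling, since each puncture exposes rubber. Mininert valves suit repeated sampling, but check that they exclude oxygen if that matters. If losses remain too high, sacrifice unpierced bottles or flame-sealed glass ampoules at each time point, with matching sterile controls.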